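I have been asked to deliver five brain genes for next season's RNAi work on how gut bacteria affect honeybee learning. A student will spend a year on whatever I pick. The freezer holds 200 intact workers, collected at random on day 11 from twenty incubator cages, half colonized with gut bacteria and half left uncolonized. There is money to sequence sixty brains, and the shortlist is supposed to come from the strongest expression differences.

My top hits could just reflect maturation. Even in darkness, cagemates become nurse-like or forager-like by day 8, and state can involve roughly tenfold more brain genes than microbiota does. So before picking sixty, I'll profile all 200 bees' cuticular hydrocarbons by GC–MS and cluster them alongside hive nurses and foragers, checking that forager-like bees are lighter, with smaller hypopharyngeal glands. Then I'll balance states across treatments and rank genes with state in the model. If colonization itself shifts state, I'll select randomly and rank with and without adjustment.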